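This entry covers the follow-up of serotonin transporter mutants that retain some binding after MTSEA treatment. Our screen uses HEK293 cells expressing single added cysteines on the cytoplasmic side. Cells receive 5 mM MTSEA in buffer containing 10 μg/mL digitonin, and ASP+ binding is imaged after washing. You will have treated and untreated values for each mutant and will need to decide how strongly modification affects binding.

1. Withhold judgment, because the remaining signal may come from transporters that even millimolar MTSEA never reached.
2. Repeat five-minute MTSEA curves at digitonin doses from zero to beyond 25 μg/mL. Deepening inhibition reveals limited access.
3. Normalize to MTSEA-free cells at each dose, since detergent itself can lower the signal.
4. Adopt the lowest dose that maximizes inhibition while sparing specific membrane binding, which is your readout.
5. Consider the effect partial only when neither more digitonin nor more MTSEA increases it, since either can limit modification.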